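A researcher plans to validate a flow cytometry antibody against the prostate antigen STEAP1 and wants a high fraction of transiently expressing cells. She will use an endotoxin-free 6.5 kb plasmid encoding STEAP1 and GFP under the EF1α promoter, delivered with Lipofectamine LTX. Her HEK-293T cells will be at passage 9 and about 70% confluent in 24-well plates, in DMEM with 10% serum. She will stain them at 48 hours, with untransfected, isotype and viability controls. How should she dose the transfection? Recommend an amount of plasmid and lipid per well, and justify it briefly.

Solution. The dose has to give plenty of expressing cells while leaving them healthy enough to stain at 48 hours. The usual starting point for a 24-well plate is 500 ng of DNA with about three to four microlitres of LTX per microgram, so the question is whether anything here calls for a departure.

Consider first the construct and cells. At 6.5 kb the plasmid is an ordinary size, it is endotoxin-free, and EF1α is strong in HEK-293T. Passage 9 cells at 70% confluence take up DNA readily, and LTX tolerates serum provided the complexes form without it. Nothing there demands a higher dose. STEAP1 is a six-pass membrane protein, so heavy expression could leave some in the endoplasmic reticulum, but antibody validation needs only clearly detectable antigen, and transient transfection supplies a wide range of expression levels anyway.

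Next, the transfected cells will have encountered lipid and made GFP, whereas the untransfected cells will have done neither. Lipid injury could increase nonspecific staining, which might argue for less reagent. However, the viability stain removes the stickiest cells, the isotype reports general binding, and GFP-negative cells in the same well provide a lipid-exposed comparison. Ordinary compensation handles GFP spillover. Any endogenous STEAP1 would be shared by both populations and should be small beside plasmid-driven expression.

The standard dose therefore stands. For each well containing 500 µL of medium, she should use 500 ng of plasmid and 2 µL of Lipofectamine LTX. Dilute the DNA with 0.5 µL of the supplied PLUS reagent in 25 µL of Opti-MEM, combine it with the lipid in another 25 µL, wait five minutes at room temperature, and add the mixture dropwise. This is very likely to make most of the live cells GFP-positive at 48 hours, with no preliminary titration needed.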